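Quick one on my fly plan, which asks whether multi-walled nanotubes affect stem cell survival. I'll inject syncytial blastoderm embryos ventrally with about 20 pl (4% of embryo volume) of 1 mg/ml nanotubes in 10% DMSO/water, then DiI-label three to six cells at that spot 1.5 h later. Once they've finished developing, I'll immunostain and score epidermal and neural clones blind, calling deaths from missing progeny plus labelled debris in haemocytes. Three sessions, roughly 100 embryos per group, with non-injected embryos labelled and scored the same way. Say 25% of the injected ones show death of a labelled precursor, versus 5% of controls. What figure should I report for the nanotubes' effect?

You can't report a figure for the nanotubes from this design. The difference of 20 percentage points (95% interval roughly 10–30) is the effect of the whole injection, including the puncture, added fluid, DMSO and nanotubes.

Could the DMSO really contribute? Spread through the embryo it comes to only about 0.4%, which is probably tolerable, and it should disperse within minutes. But the cytoplasm and nuclei at the needle tip briefly see something near 10%, along with the wound and displacement, and that is exactly where you later label cells. Your controls experience none of this, and any resulting damage would give the same missing progeny and labelled debris that you're scoring. It could explain little of the excess or all of it, and blind scoring can't separate the causes.

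Add a group injected with 20 pl of 10% DMSO/water at the same site in each session, handled and scored identically. Then report nanotubes minus vehicle. If the vehicle gave 7%, the estimate would be 18 points, whereas 23% would leave no detectable nanotube effect.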